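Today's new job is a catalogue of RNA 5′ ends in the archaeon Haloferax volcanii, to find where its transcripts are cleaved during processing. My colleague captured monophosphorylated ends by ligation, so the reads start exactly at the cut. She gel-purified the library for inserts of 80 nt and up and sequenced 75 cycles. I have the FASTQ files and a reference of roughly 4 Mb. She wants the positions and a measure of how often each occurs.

It is tempting to reason that 75 cycles cannot cross an 80-nt insert. But small molecules can survive gel purification, sometimes making up around half a library. Their reads end in adapter, so a whole-read aligner would reject them, and cuts that leave short pieces could vanish from my catalogue. I need to measure that fraction here.

My plan is to locate the adapter in each read, clip it off, store the remaining length, and map all reads end-to-end with their first bases intact. I will then peel single bases off the 3′ end of unmapped reads until they match perfectly. About 15 nt is a sensible stopping point, subject to a shuffled-read control. A match that stops early could reflect a miscall or mispriming, so I will label an insert short only if adapter comes next.

The catalogue will list strand-specific first-base counts by insert length, with unconfirmed prefixes in their own column. One total would hide sites represented only by short pieces. I will split tied placements equally and also supply unique-only counts. If adapter proves scarce and almost everything maps whole, I can skip the rescue.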